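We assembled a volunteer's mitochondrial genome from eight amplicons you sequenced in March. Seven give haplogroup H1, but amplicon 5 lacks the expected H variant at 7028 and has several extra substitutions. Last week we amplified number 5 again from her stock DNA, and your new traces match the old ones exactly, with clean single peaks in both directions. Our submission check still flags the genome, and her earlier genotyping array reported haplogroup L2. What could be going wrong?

Most likely amplicon 5 is hers and the other seven came from someone else. It is the only fragment confirmed from her stock, and it agrees with the array, since L2 carries 7028T where H has C. A sample swap or contamination in March, at your bench or ours, would produce this mixed genome and trigger the flag.

First compare the extra substitutions with the L2 motif in PhyloTree and with her array calls. Depending on the fragment's boundaries, expect 7256T and 7521A, plus 7175C and 7274T if she is L2a. Then amplify the control region and one other fragment from her stock, using fresh reagents and a blank.

If those come back L2, redo all seven and rebuild the genome without the March reads. Check the rest of that batch too, as another volunteer may have the reverse mixture. Send us the order number so we can check the plate positions against your records.

If they come back H1, amplicon 5 could be a nuclear copy or a recurring contaminant, and the stock or array may be mislabelled. A nuclear copy can give clean, reproducible traces, but would not explain the array. In that case, take a fresh sample from her and cover the region with different primers or long-range PCR.

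Please hold the submission until this is settled, and leave 7028 as called.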